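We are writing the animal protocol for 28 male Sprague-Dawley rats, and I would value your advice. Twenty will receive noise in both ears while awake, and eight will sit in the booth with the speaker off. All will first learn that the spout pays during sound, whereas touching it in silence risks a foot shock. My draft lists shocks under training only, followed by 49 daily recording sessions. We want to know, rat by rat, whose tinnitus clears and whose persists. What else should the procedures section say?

Amend the draft to request shocks throughout the 49 recording days, for all 28 rats. Without them, the habit of stopping erodes, and you should expect your eight controls to score as having tinnitus too. A sparse penalty can maintain that habit without erasing the licking you hope to detect.

Specify these procedures.

**Sessions.** Each contains about 250 eight-second trials in random order, 200 with sound from one of five bands and 50 silent. Every third lick during sound delivers water. Silence never does.

**Shock.** Each rat receives the minimum current that makes it release the spout, normally 0.25–0.75 mA for one second. The first two seconds of silence are exempt. In final training, half or fewer of silent licks are punished, with a ceiling of two shocks per preceding band and ten per session. These exact settings continue after exposure.

**Scoring.** Silent licks are averaged per trial, separately for each preceding band. Runs without licking that start on a sound trial are excluded as inactivity. The upper limit of four stable pre-exposure sessions, roughly one lick per trial, becomes the cutoff.

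**Classification.** A persistent case has at least one band consistently over the cutoff across weeks five to seven. Expect almost all exposed rats to qualify at first, with some fluctuating afterward, and budget for about half to remain positive. That fraction may change if you switch to anesthetized, one-ear exposure.

**Controls.** Shams must remain within the cutoff, and sound-trial licking should not shift. Hearing thresholds should be comparable between positive and negative rats. Afterward, negative rats are tested three hours after saline and, separately, after 350 mg/kg intraperitoneal salicylate. A rise specific to salicylate that resolves within five days shows they can still respond.

State also that the task measures tinnitus indirectly. A rat whose score returns to normal may have recovered or may have relearned when to stop.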